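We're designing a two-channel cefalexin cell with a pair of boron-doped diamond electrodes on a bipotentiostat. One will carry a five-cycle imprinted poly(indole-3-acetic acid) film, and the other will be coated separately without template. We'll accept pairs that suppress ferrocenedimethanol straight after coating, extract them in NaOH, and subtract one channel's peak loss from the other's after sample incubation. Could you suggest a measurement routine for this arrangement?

Your ferrocenedimethanol test comes before extraction, whereas your measurements come after it. At the earlier stage, this film suppresses ferrocenedimethanol, hexaammineruthenium and ferricyanide alike. After the NaOH, it clearly impedes just ferricyanide, and the others show little or no response to rebinding. You could therefore accept a good pair and have almost nothing to subtract.

Fill the cell with 10 mM ferricyanide in 20 mM phosphate for the readings, even though the coating is acidic. Extract each fresh pair in stirred 0.1 M NaOH for half an hour, rinse with ultrapure water and record both differential pulse peaks. Incubate in stirred sample for another half hour at room temperature, rinse and record them again.

For each channel, calculate S = 1 − (final peak/initial peak). Keep both values as well as their difference, because the non-imprinted channel will itself lose around a tenth to a third over 10–1000 nM. Put one pair through cefalexin-free water to measure the effect of soaking. Then calibrate both channels against log concentration, using newly coated pairs for every standard.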